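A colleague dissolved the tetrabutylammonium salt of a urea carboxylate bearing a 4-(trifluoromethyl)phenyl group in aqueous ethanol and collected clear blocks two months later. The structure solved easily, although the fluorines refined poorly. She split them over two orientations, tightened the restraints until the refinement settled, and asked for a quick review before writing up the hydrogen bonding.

The review asked her to establish that fluorine is still present. Weeks in aqueous ethanol can turn such an aryl CF₃ into COOH, and restrained, split fluorines can conceal the change. Evidence is limited, so she should test her own sample. She should delete the fluorines, refine, and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl, whereas three about 106° apart, or a ring, support CF₃. She should also examine the mother liquor and washed crystals by high-resolution negative electrospray mass spectrometry, looking for a loss of 23.998 Da.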